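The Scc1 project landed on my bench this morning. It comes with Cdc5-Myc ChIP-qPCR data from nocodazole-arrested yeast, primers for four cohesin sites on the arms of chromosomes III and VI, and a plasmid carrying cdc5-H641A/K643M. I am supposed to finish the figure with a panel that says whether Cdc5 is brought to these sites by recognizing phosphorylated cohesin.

That plasmid alone cannot settle it. It changes only the two residues that grip the phosphate, which leaves roughly 50–70% of normal occupancy at cohesin. My panel would make docking look partly optional when nearly all recruitment requires it. To abolish docking in cells, I also have to damage the groove that holds the peptide. Adding W517F to the existing plasmid will do that, as would making W517F/V518A/L530A. I'll run W517F/H641A/K643M beside wild type and an untagged strain at all four sites, check that protein levels match, and label the original allele a partial loss of function.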